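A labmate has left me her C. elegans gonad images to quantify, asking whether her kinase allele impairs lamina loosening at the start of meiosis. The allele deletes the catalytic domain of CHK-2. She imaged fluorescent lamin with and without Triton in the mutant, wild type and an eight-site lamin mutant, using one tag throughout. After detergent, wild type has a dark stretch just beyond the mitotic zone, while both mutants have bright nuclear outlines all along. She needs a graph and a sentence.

With kinase mutants, my worry is leftover activity. Some lamin phosphorylation can survive and allow normal washout without supporting normal movement into the nucleoplasm. An apparently wild-type extraction then settles little, and the rim-to-interior ratio in untreated tissue becomes essential.

Her allele removes the catalytic domain, though, so there is no CHK-2 activity left, and the lamin visibly stays put. There is no normal-looking washout for a defect to hide behind. I can score the extraction as planned.

For every gonad I will subtract background and calculate 100 × early meiotic rim intensity/mitotic rim intensity. Since loss of CHK-2 removes the usual crescent shapes, I will pick early meiotic nuclei by position. The graph gets one point per gonad, with treated and untreated samples side by side, and I will test the mutant directly against wild type.

If the numbers agree with the pictures, her sentence is that early meiotic lamin remains detergent-resistant without CHK-2 activity, indicating impaired loosening. I will make no claim about stiffness or direct phosphorylation.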